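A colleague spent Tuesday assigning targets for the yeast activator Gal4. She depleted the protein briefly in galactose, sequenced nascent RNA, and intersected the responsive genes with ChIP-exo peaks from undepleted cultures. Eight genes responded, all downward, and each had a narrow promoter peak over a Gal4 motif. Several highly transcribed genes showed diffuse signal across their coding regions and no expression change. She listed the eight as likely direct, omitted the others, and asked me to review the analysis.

Her analysis holds. The risk in intersecting these lists comes when some responsive genes lack peaks and are declared indirect on that basis. ChIP sometimes fails at occupied sites, so any such gene with a promoter motif would deserve further testing. Here, every responsive gene already has a peak on its motif. No assignment depends on a negative ChIP result, and finding extra occupied sites would not change any of the eight labels.

She was also right to omit the genes with diffuse coding-region signal. Heavily transcribed regions often give nonspecific enrichment, and these genes did not respond to depletion.

I recommended completing the report as planned, with a table giving each gene's fold change, adjusted significance, peak summit and motif coordinates. She should state the medium and depletion time, since the list describes the response under those conditions. "Likely direct" is suitable wording for a rapid transcriptional drop backed by binding at a promoter motif. I approved the figure without requesting another assay.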